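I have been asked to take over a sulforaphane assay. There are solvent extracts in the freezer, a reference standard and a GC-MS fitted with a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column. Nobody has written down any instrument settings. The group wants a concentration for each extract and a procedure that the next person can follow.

Heat turns this compound into 3-butenyl isothiocyanate, so where will it stay hot longest? It crosses the inlet and transfer line in moments but sits in the column for minutes. Cooling both ends while keeping an ordinary ramp would leave that long exposure untouched.

The oven therefore comes first. With helium at 1.5 mL/min, I'll start at 60 °C for 1 minute, rise at 10 °C/min to 150 °C and stay there for 14 minutes, or longer if sulforaphane is still emerging. Only then will I clean the column at 280 °C. An inlet at 225 °C with a 20:1 split destroys under 1%, and a transfer line at 290 °C does no detectable harm.

My first injection will be the standard in full scan, with m/z 113 plotted from start to finish. A sharp early peak points to the inlet. A broad hump leading up to sulforaphane, with the product's spectrum, means I need cooler elution. Column loss is only qualitatively established, so I could try something faster later, provided no hump appears and the response against an internal standard holds up.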